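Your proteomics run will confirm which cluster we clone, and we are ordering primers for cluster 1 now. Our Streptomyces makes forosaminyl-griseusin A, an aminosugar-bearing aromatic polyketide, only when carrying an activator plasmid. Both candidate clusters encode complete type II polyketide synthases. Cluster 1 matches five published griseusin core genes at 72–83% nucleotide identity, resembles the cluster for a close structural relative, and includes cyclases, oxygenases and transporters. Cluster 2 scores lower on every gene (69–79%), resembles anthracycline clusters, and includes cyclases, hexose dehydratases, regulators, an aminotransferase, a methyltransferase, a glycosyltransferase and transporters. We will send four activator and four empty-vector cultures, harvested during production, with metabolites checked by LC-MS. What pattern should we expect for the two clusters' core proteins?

The product carries forosamine, so something has to build and attach that sugar. Forosamine is a highly deoxygenated, dimethylated aminosugar, requiring dehydratases, an aminotransferase and a methyltransferase, followed by a glycosyltransferase for attachment. Cluster 2 has all those functions, while none is listed for cluster 1.

Does cluster 1's better sequence match outweigh that? The ranges, 72–83% and 69–79%, differ by only three or four points. Type II core genes are conserved across pathways making different products, and five linked genes share a history, so five higher scores are hardly five independent votes. What about cluster 2's resemblance to anthracycline clusters? Anthracyclines are themselves aromatic polyketides bearing aminosugars, so that resemblance is compatible with this product. Ranking by similarity risks cloning the wrong cluster.

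Could cluster 1 make the backbone and borrow the sugar from cluster 2? That is possible, and its oxygenases give me some pause, because griseusin needs oxidative tailoring. But cluster 2 has its own complete synthase beside the sugar genes, and an unlisted or outside oxygenase seems easier to accommodate than a whole borrowed sugar pathway, though results differ between labs on whether the weaker match with the decoration genes proves to make the whole molecule. Cooperation would also show itself as induction of cluster 1's core proteins.

Might the proteomics fail to distinguish them? Sequences this far from a common reference will very probably yield distinct tryptic peptides. Four cultures per group, harvested during verified production, should reveal a strong induction, and the empty vector controls for plasmid carriage. I see no problem there, although induction of both clusters would leave the assignment open.

My forecast is that cluster 2's ketosynthase and chain length factor will rise strongly in the activator cultures, together with its sugar enzymes and the LC-MS product, while cluster 1's core proteins stay unchanged or undetected. I am fairly confident, at perhaps four chances in five. I would hold the cluster 1 primer order until the protein results arrive, and plan on cloning cluster 2.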